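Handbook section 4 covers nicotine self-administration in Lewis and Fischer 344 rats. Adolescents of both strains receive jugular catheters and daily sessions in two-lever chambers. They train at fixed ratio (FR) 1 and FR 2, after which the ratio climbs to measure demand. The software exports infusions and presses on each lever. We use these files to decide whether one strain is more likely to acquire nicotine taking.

1. Run saline rats of each strain alongside, matching cues and schedules, because rats earn infusions even without drug.
2. Starting at session three, score rolling three-session averages. Require an active-to-inactive ratio of at least 2:1, and infusions above the matching saline mean's upper 95% confidence limit (mean + t × SD/√n; n controls, n − 1 degrees of freedom). Record each criterion separately, since the failures mean different things.
3. After FR 2, exclude failed catheters and **advance every rat above the intake limit, whatever its lever preference**. Cheap infusions may give little reason to discriminate, so dropping these rats penalizes the slower strain.
4. Count those first reaching 2:1 within a prespecified escalation window as late acquirers, and keep their demand data. Waive the intake limit here, because price lowers consumption. Rats with low training intake or no eventual preference are non-acquirers.
5. Report acquisition after FR 1, FR 2, and escalation, so that delay stays visible.
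6. Support for this rule is limited, so compare demand with and without late acquirers, and score saline rats for false positives.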